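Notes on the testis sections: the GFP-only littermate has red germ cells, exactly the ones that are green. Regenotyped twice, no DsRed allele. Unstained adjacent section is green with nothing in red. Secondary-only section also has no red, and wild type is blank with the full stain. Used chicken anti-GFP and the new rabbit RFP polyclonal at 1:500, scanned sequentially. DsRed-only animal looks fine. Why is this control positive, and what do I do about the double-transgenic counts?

Most likely the new RFP polyclonal is cross-reacting with GFP. That fits red appearing only in green cells and the blank wild type. The DsRed-only animal shows that the antibody detects DsRed, but says nothing about whether it also binds GFP.

My controls leave two other possibilities, because neither the unstained nor the secondary-only section contained chicken primary. The anti-rabbit secondary could be binding the chicken antibody, or the boosted green could be leaking into red despite sequential scanning.

I'll stain two GFP-only sections, one with just anti-RFP and its secondary, and one with everything except anti-RFP. Red in the first confirms primary cross-reactivity, so I'd switch to a monoclonal or an RFP antibody verified not to bind GFP, and test it on this littermate. Red in the second means I need a better cross-adsorbed secondary or, if it persists without that secondary, a narrower red detection window.

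The double-transgenic counts are unusable for now, since any green cell could score as red. Raising the threshold won't rescue them, because the false signal will vary with GFP level. I'll recount on spare sections using native DsRed if it's bright enough, or the validated replacement stain, with both single transgenics alongside to set thresholds. I should also flag anything else stained with this vial.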